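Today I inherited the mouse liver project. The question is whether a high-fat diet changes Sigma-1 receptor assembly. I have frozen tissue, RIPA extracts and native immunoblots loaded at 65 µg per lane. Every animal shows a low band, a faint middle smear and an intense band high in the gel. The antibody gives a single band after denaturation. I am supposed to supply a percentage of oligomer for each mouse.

Before measuring anything, I need to know which bands are receptor. The denaturing blot cannot tell me, because native gels present different epitopes. With this much RIPA extract, I should treat the high band as probable background. Including it would make every mouse look oligomer-rich and could bury a diet effect.

I will request knockout liver and run it beside wild-type liver at 25 and 60 µg. Anything that persists in the knockout gets excluded. Fading at 25 µg would fit background, but real bands fade too.

I also want a positive identification, so I will give intact hepatocytes 2 µM BD-1047 for three hours and look for signal moving from the low band into the smear. If the controls agree, each mouse gets 100 × middle/(middle + low).

The evidence for this pattern comes from one cell line and antibody, so liver may differ. If the high band vanishes in the knockout, I will count it. Either way, my percentages will describe only what survives extraction.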